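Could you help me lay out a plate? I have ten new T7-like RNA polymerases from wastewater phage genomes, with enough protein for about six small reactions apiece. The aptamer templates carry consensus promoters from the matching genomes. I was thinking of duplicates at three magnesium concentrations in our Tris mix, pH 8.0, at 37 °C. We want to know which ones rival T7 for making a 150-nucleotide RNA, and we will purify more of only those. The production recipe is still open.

Spend those reactions on pH, and leave magnesium for later. Run duplicates at 6.5 and 7.5, with single wells at 6.0 and 8.0, and treat T7 identically.

Protect the 6.5 wells above all. A new phage polymerase can have a narrow peak there and show only a half to a sixth of its output in ordinary T7 mix. Even 7.0 may reveal little of the improvement. Few enzymes have been examined this way, so let your plate tell you whether yours behave like that.

Tris holds pH poorly in acid, so use 40 mM MES for the lower pair and HEPES for the upper pair. Adjust the mixes at 37 °C with NTPs and magnesium added. Dilute the products into a shared neutral dye buffer, subtract blanks, and divide each enzyme's highest reading by T7's highest.

Before abandoning anything weak but active, make enough to cover pH 6 to 9 in half units and to compare two buffers at one pH. Then tune magnesium. Choose finalists by the purified mass of your RNA times its full-length fraction on a denaturing gel.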